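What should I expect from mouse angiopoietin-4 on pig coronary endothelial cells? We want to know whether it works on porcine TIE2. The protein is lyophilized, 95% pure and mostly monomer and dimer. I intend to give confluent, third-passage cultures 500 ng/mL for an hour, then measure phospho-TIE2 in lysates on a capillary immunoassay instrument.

Best answer: Think about how much of what you'll collect is likely to respond. When a measurement takes in a large, static signal, a sharp local change comes out looking trivial. Calcium imaging of the ear's hair cells has this trouble: the top of the cell stays bright, probably from dye caught in organelles, and including it obscures dimming lower down.

On human cells, your ligand can activate TIE2 just at junctions while barely registering on a blot, probably because idle receptor dominates the extract. I suspect you'll likewise see a peak near baseline, whether or not pig TIE2 responds, and that could be mistaken for species specificity.

To tell which, measure at the junctions themselves. Fix treated confluent coverslips and label total and phosphorylated TIE2, verifying the antibodies in pig cells by knockdown. Mark a few hundred contacts per condition from the total stain, and compute phospho over total after background subtraction. Run it three times with vehicle and angiopoietin-1. If the ligand is a weak junctional agonist, this ratio should rise even when the lysate hardly moves.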